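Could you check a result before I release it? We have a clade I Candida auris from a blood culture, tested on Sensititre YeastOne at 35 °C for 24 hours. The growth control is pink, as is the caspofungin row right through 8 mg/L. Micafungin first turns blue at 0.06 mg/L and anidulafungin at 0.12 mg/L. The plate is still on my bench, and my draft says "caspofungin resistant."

That draft could label a wild-type isolate resistant. Inhibited C. auris can still metabolize enough dye to make every caspofungin well pink. Put the plate over a magnifying mirror, ignore the color, and take the first well showing about 50% less growth than the control. Report above 8 mg/L only if none does. Your other two echinocandins stay color-read, and neither exceeds 0.25 mg/L, the screening level for suspecting an FKS1 mutation, so wild type is likely. Growth reading is subjective and off-label, so note the endpoint and seek confirmation unless your lab has validated it.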